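**Handout: What else carries the label?**

A fly researcher would naturally assume that a "brain-specific" genetic switch activates only brain neurons. Extra sleep followed by reduced sleep then looks like one circuit's rebound. Yet such a switch can also act in the nerve cord, whose neurons probably cause the later drop.

An immunologist trained on mice likewise expects B cells to lack the surface protein CD4. In rat spleen, most B cells of the marginal zone carry it, and so they inflate T-cell counts based on CD4.

Both trust a label beyond the territory where it was checked.

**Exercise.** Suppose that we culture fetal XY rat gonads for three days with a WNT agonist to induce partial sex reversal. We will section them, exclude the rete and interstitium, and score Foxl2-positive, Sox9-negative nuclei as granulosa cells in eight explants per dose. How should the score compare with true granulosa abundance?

**Solution.** A staining rule is being carried into a new species and an abnormal state, where unexamined cells may also satisfy it. Foxl2 corresponds to the switch or CD4, and any other Foxl2-bearing cells to the cord neurons or B cells. Suspect an overcount that exaggerates ovarian differentiation.

Mice suggest a candidate. In XY Znrf3 mutants, supporting-like cells multiply, acquire Foxl2 and appear to extend beyond the rete, defeating these exclusions. Whether rat explants behave similarly needs testing.

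Add Pax8, which these cells express, and set its threshold from negative-control background because the Foxl2-rich ones express least. Report double-positive cells separately at the poles, centre and mesonephric border. Whereas CD3 resolves the rat T-cell count, no known marker cleanly separates these gonadal types. Keep the count provisional until single-cell RNA sequencing of individual explants, alongside matched XX and XY controls, distinguishes them.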